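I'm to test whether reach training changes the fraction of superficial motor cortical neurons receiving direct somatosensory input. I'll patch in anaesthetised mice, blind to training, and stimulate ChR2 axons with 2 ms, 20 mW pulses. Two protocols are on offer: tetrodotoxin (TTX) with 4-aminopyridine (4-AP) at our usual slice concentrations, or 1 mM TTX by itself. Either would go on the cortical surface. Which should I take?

The first feels safer because it's established, but it was established somewhere else. A protocol's reputation travels more easily than the conditions that earned it, so I should ask of each component whether it still works and whether it's still needed.

The TTX has to silence every neuron that could relay the signal. A micromolar bath does that in thin tissue, but a micromolar puddle on the cortex might not. If training strengthened local relays, I could then mistake that for new long-range connections.

The 4-AP is meant to bring back direct release. Yet in living mouse cortex, under this much light, there's no need to bring it back: direct responses remain in 1 mM TTX, and indirect ones drop out. Presumably the opsin drives the terminals sufficiently, though why slices behave otherwise is an open question. I'd be adding a convulsant without a reason.

I'll take the second protocol, keeping to 1 mM because the minimum dose isn't known. For each cell I'll measure baseline latency, apply TTX, confirm that current steps produce no spikes, and retest. If this known pathway gives no surviving responses, I'll inspect light and expression before reaching for 4-AP. About 15 cells should yield a latency cutoff near 5 ms. Provided that it separates persisting from vanishing responses in both trained and untrained mice, I can score the rest without drugs at the same 20 mW.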